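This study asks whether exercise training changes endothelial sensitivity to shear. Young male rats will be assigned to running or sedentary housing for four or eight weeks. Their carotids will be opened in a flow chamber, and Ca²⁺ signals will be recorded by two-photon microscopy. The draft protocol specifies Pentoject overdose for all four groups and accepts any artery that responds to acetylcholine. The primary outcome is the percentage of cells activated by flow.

The conventional analysis would compare all acetylcholine-responsive arteries and assume that a shared euthanasia drug cancels out. However, Pentoject can nearly eliminate flow responses despite washing, leaving four silent groups and concealing any training effect. Flow appears to work by releasing endothelial acetylcholine, so applying acetylcholine bypasses that step and lets suppressed arteries pass.

We will therefore amend the protocol before collection. Rats will be killed with rising CO₂ at the approved fill rate, with death confirmed by femoral exsanguination.

Each artery will receive agonist-free flow at 2–2.5 dyn/cm² and a separate challenge with 100 nM acetylcholine. We will report both percentages per rat, then model the flow outcome by training, duration and their interaction. Nearly all control cells should respond to flow. If they respond only to acetylcholine, we will check perfusion and drug records before fitting anything.

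Should pentobarbital become necessary, we will record its brand, manufacturer, batch and excipients, and first compare flow responses against CO₂ in a few rats. Products differ, and the evidence comes from one laboratory, so each change of product will need this check.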